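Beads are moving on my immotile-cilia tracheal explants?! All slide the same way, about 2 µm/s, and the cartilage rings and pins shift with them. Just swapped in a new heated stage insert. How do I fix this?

That's almost certainly drift from the new insert. Cilia can't move the pins, so the whole preparation is shifting relative to the camera, and this gives you no reason to doubt the phenotype.

Work through these in order:

1. Check the seating. At 120 µm per minute, sustained movement suggests something is slipping. Make sure the insert sits flat, tighten its clips or screws, clamp the dish and lock the stage if you can.
2. Let the temperature settle. Expansion causes drift during warmup, so preheat the insert and a dish for 30 to 60 minutes before dissecting, and use warm medium. If movement reverses as the heater cycles, shield the stage from drafts and retune the controller.
3. Take tension off the cable. A stiff heater lead or tubing can pull steadily in one direction, so leave a slack loop and secure it to the stage.

To tell these apart, film beads dried onto a dish for five minutes with the heater off, again during warmup, and again once it is stable. Movement while cold points to seating or cable tension. Movement that starts with heating and then fades is thermal expansion. Aim for residual drift below about 0.1 µm/s. If you can't get there, refit the old insert and ask the supplier to check the fit and controller.

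Your existing movies are probably usable. Track two pins and subtract their average displacement from every bead track, or register the frames in Fiji using a region containing only pins or cartilage. Don't register on the beads, because that would erase any real transport too. After correction, beads on the mutant tissue should jiggle in place with essentially no net movement.

On your next run, keep a pin in every field as a drift reference, and include a wild-type explant to show that the new setup supports normal transport. Check the temperature at the tissue as well, since it may differ from the new controller's reading.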